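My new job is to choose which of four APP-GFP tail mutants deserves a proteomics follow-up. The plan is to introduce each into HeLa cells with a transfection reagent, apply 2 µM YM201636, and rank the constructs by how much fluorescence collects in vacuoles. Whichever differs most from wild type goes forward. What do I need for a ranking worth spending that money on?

Wash every dish at least three times with complete medium, then add inhibitor prepared in fresh medium. That works for transfected HeLa cells, so it goes first in my protocol.

My reason is the informal observation that YM201636 can precipitate readily where transfection reagents are present. An underdosed dish might pass for an interesting mutant. I couldn't catch it just by confirming vacuoles, because 100 nM, a twentieth of my dose, gives mild vacuolar APP-GFP accumulation in four hours. I'll check for precipitate at the microscope and repeat affected dishes before ranking anything.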